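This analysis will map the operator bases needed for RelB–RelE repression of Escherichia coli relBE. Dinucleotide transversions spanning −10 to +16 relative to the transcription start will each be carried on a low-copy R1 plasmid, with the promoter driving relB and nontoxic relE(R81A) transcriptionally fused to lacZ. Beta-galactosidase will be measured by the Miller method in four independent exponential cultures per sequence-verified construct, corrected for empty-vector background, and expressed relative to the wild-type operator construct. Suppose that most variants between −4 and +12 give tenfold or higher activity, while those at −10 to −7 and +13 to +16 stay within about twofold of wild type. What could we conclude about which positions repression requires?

Suppose the finished map wrongly excluded some operator bases, despite correct sequences, low background and a well-repressed wild type. The unseen step would be transcription initiation, because reporter activity reflects both promoter strength and repression, and no control measures each variant's unrepressed strength.

That is a likely problem at −10 to −7. These positions lie within the usual sigma-70 −10 hexamer, at about −12 to −7, where transversions can reduce transcription tenfold or much more. A variant that lost both repression and most of its promoter activity could land near the repressed wild-type value. Autoregulation makes this coincidence less demanding, since a weaker promoter makes less RelB and RelE, relaxing any remaining repression and pulling output back towards the original level. Near-normal activity there is therefore compatible with either intact or defective binding.

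Substitutions in the transcribed region could also change initiation or messenger stability. Such effects are usually modest, so they are unlikely to explain tenfold increases across most of −4 to +12, or to conceal comparable derepression at +13 to +16, well outside the core promoter.

The data would show that the derepressing dinucleotides between −4 and +12 each contain at least one base important for repression, and that +13 to +16 probably contributes little. They would leave −10 to −7 unresolved, so the upstream boundary cannot be placed at −4. Each variant should be tested as a promoter–lacZ fusion in a relBE deletion strain, with and without RelB and RelE(R81A) supplied at a fixed repressing ratio, and compared by fold repression. Variants too weak to measure need a direct binding assay with the purified complex.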